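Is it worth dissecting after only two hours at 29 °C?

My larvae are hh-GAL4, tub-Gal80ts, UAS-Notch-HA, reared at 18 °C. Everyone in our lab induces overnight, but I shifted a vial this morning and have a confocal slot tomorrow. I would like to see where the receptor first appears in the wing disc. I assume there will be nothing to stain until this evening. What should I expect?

Dissect at two hours, and look for individual positive cells scattered through the posterior compartment. Tagged Notch can be detectable that soon, so assuming a six- to eight-hour lag can overestimate the wait threefold or more. Cells may escape Gal80ts at different moments, though that explanation has not been tested.

Use a high-power lens and focus all the way down past the nuclei, comparing with the anterior side for background. You are looking for dots around the nucleus. They resemble endosomes but should be endoplasmic reticulum, so include anti-Calnexin. The familiar subapical honeycomb takes much longer, around 14 hours of induction.

Put the remaining larvae back at 18 °C when you dissect. Because the labelled cells have dark neighbours, you get a single-cell pulse-chase without clones. Expect Golgi after about one hour, apical membrane after two, and endosomes as well after four, checking with Golgin84, endogenously tagged Notch and Rab5 or Rab7.

This guidance is qualitative and may shift with your stock. Warm for longer if you see nothing, or for less time if the cells merge.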